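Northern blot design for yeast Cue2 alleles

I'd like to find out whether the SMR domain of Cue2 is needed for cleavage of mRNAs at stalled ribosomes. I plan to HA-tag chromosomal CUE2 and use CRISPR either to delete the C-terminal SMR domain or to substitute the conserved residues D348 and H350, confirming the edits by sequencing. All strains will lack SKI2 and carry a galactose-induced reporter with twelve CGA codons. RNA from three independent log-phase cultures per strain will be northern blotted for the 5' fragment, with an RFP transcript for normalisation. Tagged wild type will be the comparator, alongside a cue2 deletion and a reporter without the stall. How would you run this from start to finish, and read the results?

This assay relies on efficient stalling and a fragment that survives long enough to detect. Both conditions hold here: budding yeast decodes CGA repeats poorly, and deleting SKI2 protects the 5' fragment from the cytoplasmic exosome. Xrn1 competes for the reporter, but tagged wild type against the cue2 deletion establishes the usable signal range.

The edits could destabilise Cue2, mimicking catalytic failure. That would probably require substantial depletion, which is unlikely for surface substitutions and somewhat more plausible for the truncation. The existing HA tag allows a direct check, provided the truncation retains it.

The design can proceed as planned. Grow the sequenced strains in raffinose, induce identically with galactose, and harvest at an OD600 of about 0.5, saving cells for an anti-HA western. Extract total RNA with hot phenol, avoiding poly(A) selection because the fragment lacks a tail. Run roughly 10 µg on a denaturing agarose gel, transfer, probe upstream of the CGA repeat, and normalise the fragment and full-length bands to RFP.

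The fragment should appear in tagged wild type, be absent without the stall, and largely disappear in both the cue2 and SMR deletions. With protein present, this shows that cleavage needs the domain. A reduction in the D348/H350 mutants implicates those residues, while residual cleavage would mean they are not individually decisive for the domain's activity.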